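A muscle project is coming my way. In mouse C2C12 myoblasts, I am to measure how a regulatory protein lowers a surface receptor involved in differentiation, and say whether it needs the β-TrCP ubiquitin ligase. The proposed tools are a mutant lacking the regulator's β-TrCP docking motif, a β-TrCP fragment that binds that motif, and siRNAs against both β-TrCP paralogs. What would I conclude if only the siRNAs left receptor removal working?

I could claim that removal needs an intact motif. Counting mutant and fragment as two votes for the ligase would be counting one binding site twice.

I'd also be tempted to let the siRNA overrule them. But HIV-1 Vpu's action against tetherin tolerates β-TrCP siRNA in human 293T cells and still falls to nearly motif-mutant level when both genes are deleted in 293FT cells. Different labs see different things there, and whether it carries over to a mouse regulator is unsettled. If it does, I'd be discarding a ligase that my protein really needs.

I'll check depletion of both paralogs and the failure of a known β-TrCP-dependent process. Then I'll compare normal and mutant regulator, dividing receptor staining by matching cells given neither. If normal still does better, the first thing to try is deleting both genes and putting β-TrCP back. Losing that edge and regaining it would show dependence, while keeping it would point to another job for the motif. I'll budget for the knockout and write "motif-dependent" until then.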